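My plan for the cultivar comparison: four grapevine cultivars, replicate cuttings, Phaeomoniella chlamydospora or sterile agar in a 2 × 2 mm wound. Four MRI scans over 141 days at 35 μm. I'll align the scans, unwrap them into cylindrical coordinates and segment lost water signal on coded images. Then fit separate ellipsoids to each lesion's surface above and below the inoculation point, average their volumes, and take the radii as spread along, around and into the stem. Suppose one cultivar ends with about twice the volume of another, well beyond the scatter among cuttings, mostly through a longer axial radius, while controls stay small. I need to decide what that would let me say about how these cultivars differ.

The MRI signal comes from mobile water, so my segmented lesion is wood that has dried or emptied. Vessels run along the stem, which makes elongated lesions likely and an ellipsoid a reasonable summary. Its volume scales with the product of its three radii, so doubling the axial radius with little change in the others would double the volume. The size and shape results are thus two descriptions of one difference.

Could a cultivar with longer or wider vessels simply draw in more air when cut? If that explained the gap, its sterile wounds would also produce long dark streaks. The controls have the same anatomy and the same injury, and they stay small, so wounding alone cannot account for it. The fit is approximate, but it is applied identically to coded images, and a near doubling in length would be readily resolved at 35 μm.

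I could therefore say that, under these conditions, inoculation causes about twice as much wood to lose its water signal in one cultivar as in the other by day 141, mainly because the lesion extends farther along the stem, with much less difference around or into it. The other cultivar confines that damage better lengthwise. I'll describe this as a difference in lesion development, since that is what the scans measure, and report the volume ratio and all three radii with confidence intervals, alongside the controls, using cuttings as the replicates.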